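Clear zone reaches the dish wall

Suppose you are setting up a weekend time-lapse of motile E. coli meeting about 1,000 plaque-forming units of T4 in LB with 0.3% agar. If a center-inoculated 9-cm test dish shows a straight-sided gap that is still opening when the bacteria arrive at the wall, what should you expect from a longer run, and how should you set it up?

Expect the sides to turn inward and meet, given enough room. The typical outcome is a thin infected trail advancing with the front, and closure can take roughly 30 hours. Incubating the test dish longer will not show that journey because its front has nowhere left to go.

The flanks probably follow attractant that killed cells left unconsumed, although ordinary expansion into unused medium may also close the gap.

Lengthen the path. At 0.3% agar, a 12-cm plate holding 50 ml can suffice. For more room, use 200 ml at 0.25% in a 24-cm plate. Put 1 μl of bacteria near one corner and 1 μl of T4 about 2 cm farther in. Run a no-phage control and a dose series from a few to 10,000 or more plaque-forming units, because low doses can miss transport. Wait an hour, add a mineral oil overlay, and collect 300-dpi scans at 10-minute intervals for two days.

If the trail disappears, vary the dose and check front cells for resistance before calling it escape. If the gap never narrows, limit your claim to the distance covered. If a trail persists and its tip contains phage, record the sector as transient.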